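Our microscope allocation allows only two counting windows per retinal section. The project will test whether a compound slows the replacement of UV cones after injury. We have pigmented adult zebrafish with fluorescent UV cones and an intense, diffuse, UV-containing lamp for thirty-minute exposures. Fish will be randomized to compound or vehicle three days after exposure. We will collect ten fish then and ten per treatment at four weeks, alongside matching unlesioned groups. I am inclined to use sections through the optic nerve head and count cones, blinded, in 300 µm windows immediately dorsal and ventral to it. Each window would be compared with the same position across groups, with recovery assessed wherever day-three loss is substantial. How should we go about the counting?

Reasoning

Diffuse light does not damage a pigmented zebrafish retina evenly. Central and dorsal regions usually suffer most, while ventral retina is often spared, so a full ventral window at four weeks could contain survivors that look like replacements. Pooling the windows would make that a problem. However, we are comparing each position separately and assessing recovery only where day-three loss is substantial. A spared window would drop out, and the dorsal one is likely to catch the injury.

Could cones arrive by ordinary growth instead? The adult retina keeps adding cells, but new cones are added at its margin, far from our windows. Growth also stretches the central mosaic slightly, which the matching unlesioned fish account for. The optic nerve head gives us a landmark that remains identifiable after healing, whereas windows chosen by visible damage would shift with the very recovery we want to measure.

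Loss of fluorescence could also imitate loss of cells. Intense light does kill UV cones, though, and by day three that death is largely complete. Randomizing then leaves little room for the compound to alter the initial injury, and any general dimming of the reporter should appear in treated unlesioned fish.

Timing is harder to dismiss. Replacement cones appear during the first two weeks, and numbers are usually approaching a plateau by four. If vehicle fish reached that plateau at two weeks and treated fish at three, our final counts would match despite a real delay. Moving the windows would do nothing to reveal it.

Let us count as proposed, blinded, in the two fixed 300 µm windows, keeping positions separate and treating each fish as one replicate. We can be fairly confident in that layout. The one real risk is that delayed fish catch up, so we should collect some of each group at about two weeks, since equal counts at four weeks alone would not exclude slowing.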